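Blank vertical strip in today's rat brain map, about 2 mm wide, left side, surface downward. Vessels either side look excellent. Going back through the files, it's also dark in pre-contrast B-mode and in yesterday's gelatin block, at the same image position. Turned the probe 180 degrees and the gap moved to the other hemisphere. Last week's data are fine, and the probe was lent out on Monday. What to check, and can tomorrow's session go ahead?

This is almost certainly a block of dead elements or channels, since the gap follows the probe. Inspect the lens, cable and connector pins, reseat the connector, and reload last week's configuration. Then slide a thin wire along the lightly gelled face while watching per-channel data. Try another probe on that port, or yours on another system, to separate probe from scanner. Ask the borrowers about knocks.

Go ahead tomorrow if a phantom looks uniform again. If the lens is cut or lifting, or the housing cracked, stop using it for electrical safety. Otherwise, borrow a probe, or proceed only if your target fits well clear of the gap. Postpone whole-brain or hemisphere comparisons, flag all data since Monday, and save the phantom image for the repair request.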